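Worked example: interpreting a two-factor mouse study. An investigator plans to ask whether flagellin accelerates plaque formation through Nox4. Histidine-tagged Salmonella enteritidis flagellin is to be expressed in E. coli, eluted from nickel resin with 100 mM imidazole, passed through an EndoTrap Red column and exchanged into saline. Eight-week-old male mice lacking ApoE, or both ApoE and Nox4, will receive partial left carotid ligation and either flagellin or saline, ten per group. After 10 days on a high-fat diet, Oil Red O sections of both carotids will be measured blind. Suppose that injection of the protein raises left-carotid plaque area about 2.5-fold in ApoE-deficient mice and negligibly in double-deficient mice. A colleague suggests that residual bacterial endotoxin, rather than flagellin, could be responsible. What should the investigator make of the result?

Let's take the colleague's idea seriously first. Protein from E. coli carries endotoxin, saline doesn't control for it, and TLR4 signalling can also involve Nox4. So losing the response in the double knockout cannot, by itself, tell us which molecule was responsible.

Now we need to size it. Suppose, roughly, that the nickel eluate carries 10,000 to 100,000 endotoxin units per milligram and EndoTrap removes 99%. We aren't given the dose, but a typical few micrograms of flagellin would then deliver at most a few units, or under about a nanogram of endotoxin. Accelerating plaque formation in mice usually takes micrograms of endotoxin, so we are roughly a thousandfold short. The cleanup would have to fail badly, with an unusually dirty preparation or large dose, to explain a 2.5-fold increase. Flagellin, meanwhile, is a potent TLR5 agonist at microgram doses. Imidazole is no serious candidate either, since buffer exchange removes it.

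We should also ask whether the double knockouts simply cannot form measurable plaque in ten days. Their saline group shows us that directly: if ligation produces lesions there, the missing increase is informative.

So the investigator should read the result as good evidence that flagellin accelerates plaque formation in the ligated carotid in a Nox4-dependent way, supported by the genotype-by-treatment interaction. Endotoxin is an unlikely explanation, and a Limulus assay on the injected batch, reported as units per dose, is a proportionate reply to the colleague. Because the knockout is body-wide, we cannot yet say which cells need Nox4.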